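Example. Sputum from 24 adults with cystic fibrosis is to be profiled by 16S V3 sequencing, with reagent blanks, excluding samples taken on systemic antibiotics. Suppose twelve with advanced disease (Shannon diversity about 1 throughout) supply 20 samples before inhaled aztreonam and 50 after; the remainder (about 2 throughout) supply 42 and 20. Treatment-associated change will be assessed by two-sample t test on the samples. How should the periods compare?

A bacterium in an advanced-disease airway lives in a community dominated by very few taxa. Aztreonam arrives in pulses and may kill or inhibit it, but the stated diversity stays near 1. Its counterpart in a milder airway remains in a community near 2. Once coughed up, it could die during handling and still contribute DNA. In neither group does measured diversity shift; what changes is how often each community is sampled.

That imbalance matters if it is large and the groups differ substantially, and both conditions hold. Advanced disease supplies 32% of samples before treatment and 71% afterwards. The pooled mean therefore falls from (20 × 1 + 42 × 2)/62, about 1.68, to (50 × 1 + 20 × 2)/70, about 1.29. Treating all 132 samples as independent gives a t of roughly 4 to 5, assuming modest scatter within groups.

The planned test will thus show a significant fall of about 0.4, probably at p below 0.001, produced entirely by the changed patient mix. Each patient's samples should instead be averaged within each period and compared as pairs, using patients sampled in both, or fitted with a mixed model including patient and disease stage. That comparison should show essentially no change.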